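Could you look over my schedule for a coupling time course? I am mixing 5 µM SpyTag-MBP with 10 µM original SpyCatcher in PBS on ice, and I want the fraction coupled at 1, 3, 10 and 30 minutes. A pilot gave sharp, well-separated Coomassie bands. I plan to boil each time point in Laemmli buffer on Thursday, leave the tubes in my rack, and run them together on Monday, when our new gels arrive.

Move the experiment to Monday. Boiling in SDS may not stop this reaction permanently, possibly because some SpyCatcher refolds. Your early samples will contain plenty of both partners, and any conjugate formed over the weekend would count as coupling on ice. Reboiling cannot break that bond. The evidence is thin, but roughly twofold inflation seems possible.

1. Set up the gel before mixing anything.
2. Start four separate reactions 30, 10, 3 and 1 minutes before a common finish.
3. At the finish, add SDS buffer, heat at 95 °C for five minutes, and run the gel immediately. Include an equal loading of unreacted SpyTag-MBP.
4. Calculate the fraction coupled as 1 − U/U0, where U is the unshifted SpyTag-MBP intensity and U0 is the reference intensity.

If you want to store samples in future, first split an incomplete reaction and compare fresh and stored aliquots. Also mix separately boiled partners and run that mixture fresh and stored. Accept storage only if the aliquots agree within replicate variation and the mixture shows negligible conjugate.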